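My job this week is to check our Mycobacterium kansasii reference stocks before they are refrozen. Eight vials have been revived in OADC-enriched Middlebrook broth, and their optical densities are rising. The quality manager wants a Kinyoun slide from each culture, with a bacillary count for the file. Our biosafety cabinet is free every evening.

A healthy stock could look nearly barren if I relied on heat fixation, because albumin and heat let much of a broth smear slip off during staining. Adding UV-C makes the same albumin stick the cells down. I will air-dry thin smears, heat them for 2 hours at 65°C, and use an evening to run the closed cabinet's germicidal lamp over their exposed faces for at least 4 hours. Staining comes afterward. To check our lamp, I will also count matching slides kept under dark paper.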